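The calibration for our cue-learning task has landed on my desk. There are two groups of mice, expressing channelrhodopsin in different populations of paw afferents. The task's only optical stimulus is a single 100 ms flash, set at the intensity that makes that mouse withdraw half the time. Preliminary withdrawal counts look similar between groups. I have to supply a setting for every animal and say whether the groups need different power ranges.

I should check what those similar counts are being asked to support. If I were claiming that the two populations drive equivalent behavior, flashes would be insufficient. Their sharp onset makes fibers fire together, and I would add a slow ramp and compare each mouse's median latency and trial-to-trial variability.

Here, though, the animals only ever receive a 100 ms flash, and the requested number is the threshold for that flash. Any difference under gradual light would leave those settings unchanged. Ordinary pulse calibration answers the question.

I will mount the source and match the task's spot size and floor. Starting dim, I will give five 100 ms pulses at each of five intensities, with rests between them. For each mouse, I will fit withdrawal probability against intensity and read off the 50% point, extending the range if I have not bracketed it. After checking for drift, I can compare thresholds using one value per animal and hand over the settings, labeled with pulse duration and spot size.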